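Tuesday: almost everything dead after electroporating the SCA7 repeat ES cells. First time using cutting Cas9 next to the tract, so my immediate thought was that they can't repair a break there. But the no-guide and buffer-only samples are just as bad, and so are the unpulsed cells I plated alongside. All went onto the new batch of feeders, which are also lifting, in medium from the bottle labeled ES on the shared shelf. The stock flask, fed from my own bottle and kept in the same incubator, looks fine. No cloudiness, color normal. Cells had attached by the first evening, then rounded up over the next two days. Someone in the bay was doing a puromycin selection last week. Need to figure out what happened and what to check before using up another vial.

My best bet is puromycin in the shared ES bottle, which fits both cell types dying over two days. A bad feeder batch comes second, then wrongly made medium. The dead unpulsed cells mean I can't blame Cas9 or the pulse.

- I'll set the bottle aside and ask whether it was the selection medium.
- I'll split stock cells into my medium and the shared medium, each on gelatin with LIF and on the new feeders, and watch for 72 hours.
- Death only in shared medium means replacing it. Death only on new feeders means returning to a proven batch. If everything survives, I'll check the plates and coating I used.

The healthy flask saves me a vial. I'll freeze some, then repeat the electroporation unchanged with my own medium and tested feeders.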